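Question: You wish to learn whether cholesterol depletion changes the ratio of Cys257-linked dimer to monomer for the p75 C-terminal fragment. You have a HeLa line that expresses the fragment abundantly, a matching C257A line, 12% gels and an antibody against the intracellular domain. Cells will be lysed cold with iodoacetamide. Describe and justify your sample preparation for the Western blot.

Model answer: Having too little fragment to detect is a common fear, but this line makes plenty.

The measurement depends on a breakable bond, which invites the mildest possible preparation. Mildness has a cost, because incompletely dispersed protein can trail through a lane and drop out of the calculation.

For this fragment, leaving out reductant can cause smearing and a weak monomer band, probably through aggregation. The denominator shrinks, so dimerisation could be overstated and any cholesterol effect distorted.

I would use SDS buffer containing 1% β-mercaptoethanol, rather than 0% or the routine 5%. Empirically, this removes the smear while the transmembrane dimer persists. Treated and untreated samples need identical heating and time in buffer, since both influence partial reduction. Because support for the exact concentration is thin, I would pilot all three levels in well-spaced lanes. The 50 kDa band should remain at 1%, collapse on full reduction and be absent from C257A cells.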